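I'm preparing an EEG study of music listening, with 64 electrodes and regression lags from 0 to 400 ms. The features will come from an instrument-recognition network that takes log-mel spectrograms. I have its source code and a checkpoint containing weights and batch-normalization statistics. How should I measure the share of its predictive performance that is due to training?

You are asking about a difference from a condition that you must construct yourself, so the construction will partly determine the answer. Any damage introduced while removing learning is later counted as something learning supplied.

The tempting construction here is to permute the checkpoint's weights, which keeps their distribution. Yet trained values are usually bigger than starting values, and permuting them can wipe out stimulus information, probably by saturating units. Much of the predictable EEG follows simple acoustics, so you could end up crediting musical training for envelope tracking already available in the spectrogram. I'm extrapolating from monkey spike recordings, and can't tell you how large the error would be at the scalp.

Use the source code to create several networks with default initialization and different seeds. Leave the entire checkpoint out, including its batch-normalization statistics, and feed them identical spectrograms. Their small, typically full-rank matrices should pass most of the input along. Verify this by fitting the EEG directly from the spectrogram over the same 0 to 400 ms. Early untrained layers ought to land near that score, and a wide shortfall should send you looking for saturated or inactive units. When the control holds up, subtract its mean score from the trained network's.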